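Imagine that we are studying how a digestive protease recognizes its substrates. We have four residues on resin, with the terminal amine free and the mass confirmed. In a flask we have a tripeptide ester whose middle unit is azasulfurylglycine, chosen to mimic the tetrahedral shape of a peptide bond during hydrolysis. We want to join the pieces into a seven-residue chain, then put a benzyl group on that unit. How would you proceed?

If you simply free the acid and activate it, your main product may have five residues. The fragment can break, transferring only its N-terminal amino acid. We suspect deprotonation of the hydrazide nitrogen attached to sulfur, although that remains unproven.

So cover that nitrogen temporarily, using Fmoc-OSu while you still have the ester, and have Alloc on the N-terminus. Now expose the acid, couple with DIC and HOBt, and cap. Piperidine then uncovers the nitrogen for benzylation while Alloc stays put. Cleave a few beads and let LC-MS confirm all seven residues.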